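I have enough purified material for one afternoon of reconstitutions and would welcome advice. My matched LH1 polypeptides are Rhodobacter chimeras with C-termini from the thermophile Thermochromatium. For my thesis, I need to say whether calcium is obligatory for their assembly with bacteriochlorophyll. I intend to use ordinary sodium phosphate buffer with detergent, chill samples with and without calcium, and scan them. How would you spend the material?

A blank calcium-free spectrum can come from a chimera that assembles without calcium. This kind does so weakly near 0.02 M ionic strength, with calcium roughly tripling formation, yet can show nothing unaided near 0.06 M. Ordinary phosphate buffer can exceed that level and also precipitates calcium, even though it suits calcium-free wild-type work. Spend your material on three samples in 50 mM Tris, pH 8.5: one plain, one with 5 mM CaCl₂, and one with 15 mM NaCl to match calcium's ionic contribution. If either calcium-free sample forms LH1, write that calcium is not obligatory.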